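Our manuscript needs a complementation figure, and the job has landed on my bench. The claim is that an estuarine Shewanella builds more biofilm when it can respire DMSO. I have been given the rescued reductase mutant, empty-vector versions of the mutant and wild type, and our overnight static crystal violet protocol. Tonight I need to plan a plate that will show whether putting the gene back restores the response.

The natural first move is to run those three strains and dissolve each well whole. But vector alone can build enough ring at the liquid surface to bury a twofold effect arising on the bottom, where oxygen is scarce. My wild type could then resemble my mutant.

I will make room for both without plasmid, plus and minus DMSO, which also checks whether our vector does this. Before destaining, I will take side and underside pictures and grade the two zones independently, with the bottom as my declared primary measure.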